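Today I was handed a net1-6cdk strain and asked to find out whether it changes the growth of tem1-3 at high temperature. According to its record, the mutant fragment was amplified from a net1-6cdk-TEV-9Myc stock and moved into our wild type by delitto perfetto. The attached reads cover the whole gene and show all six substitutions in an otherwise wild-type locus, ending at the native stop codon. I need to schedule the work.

Do I need to rebuild anything? I would if this protein still carried TEV-9Myc. Limited evidence suggests that the tag turns net1-6cdk from a suppressor of exit network mutants into an enhancer, and a tagged wild type would miss an effect requiring both changes. But my reads show only the substitutions, so the tag stayed behind in the donor. I will cross this strain as it is, germinate at 23°C, genotype the spores, and spot several doubles beside tem1-3 siblings at temperatures spanning their growth limit.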